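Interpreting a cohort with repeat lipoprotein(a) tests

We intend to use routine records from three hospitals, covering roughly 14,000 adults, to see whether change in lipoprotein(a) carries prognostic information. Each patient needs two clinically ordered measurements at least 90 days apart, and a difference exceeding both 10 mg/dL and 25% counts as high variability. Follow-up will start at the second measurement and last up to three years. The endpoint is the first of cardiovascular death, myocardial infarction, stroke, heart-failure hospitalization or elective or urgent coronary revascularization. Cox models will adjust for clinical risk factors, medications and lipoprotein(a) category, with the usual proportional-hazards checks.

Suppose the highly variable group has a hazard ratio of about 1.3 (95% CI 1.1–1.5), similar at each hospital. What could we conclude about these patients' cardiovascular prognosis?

I first wonder about elective revascularization, because it reflects a clinician's decision as well as disease. A rising lipoprotein(a) result might prompt investigation and then a procedure. Could that supply the whole association? If elective procedures made up roughly a quarter to a third of events, and the other components were unaffected, their hazard ratio would need to be around 2 to produce 1.3 overall. That seems unlikely. Clinicians mainly respond to the level, which is adjusted for by category, and the flag includes falls as well as rises. Revascularization also generally requires symptoms or demonstrable stenosis. Agreement across hospitals argues against a local practice quirk, although it cannot exclude shared habits. I would report the components, but I would not expect this mechanism to explain the result.

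I also ask what the change represents. Inflammation, kidney disease, treatment and differences in level within a category can all contribute, and people who get retested are a selected group. These could account for some of the association, which matters considerably for a causal claim. They matter much less for prognosis, since a marker can predict events by reflecting underlying illness. Starting follow-up at the second sample also means that the flag is known before the events it is meant to predict.

I would conclude that, among patients retested in routine care, those with high variability have a modestly worse cardiovascular prognosis. Their hazard of this composite over up to three years is about 30% higher, plausibly 10–50%, beyond the recorded risk factors and lipoprotein(a) category. For illustration, a 10% risk would become roughly 13%. That does not establish the same increase for each component, that fluctuation causes events, or that adding the flag would improve treatment decisions, but the prognostic association stands.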